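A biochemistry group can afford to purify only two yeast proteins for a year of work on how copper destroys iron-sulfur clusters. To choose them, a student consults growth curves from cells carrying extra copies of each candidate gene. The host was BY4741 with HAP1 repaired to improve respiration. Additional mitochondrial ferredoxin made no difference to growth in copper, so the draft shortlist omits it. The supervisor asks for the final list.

**1. Do these curves justify omitting ferredoxin?**

They do not. Repairing HAP1 removes the mild defect that makes ferredoxin's protection visible, so the shortlist could exclude a real target.

**2. What should happen before the proteins are chosen?**

Repeat the comparison with empty vector in unrepaired BY4741, or test partially active alleles in the repaired strain at barely inhibitory copper. Shortlist hits that also lose iron during copper exposure. Keep both hosts in the comparison, because evidence beyond ferredoxin is lacking.

**3. Would deleting SOD2 sharpen the ranking?**

It would distort it. Without that antioxidant defense, extra ferredoxin can increase copper sensitivity.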